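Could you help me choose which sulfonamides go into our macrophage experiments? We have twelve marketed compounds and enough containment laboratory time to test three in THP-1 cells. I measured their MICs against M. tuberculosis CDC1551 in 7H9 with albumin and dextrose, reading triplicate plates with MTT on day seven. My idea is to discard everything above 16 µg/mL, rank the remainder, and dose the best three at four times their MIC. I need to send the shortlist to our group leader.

Hold off on discarding anything, because those MICs may substantially understate activity inside cells. CDC1551 has a defective MetH, the methionine synthase that uses vitamin B12, and relies on the backup enzyme MetE. Your broth contains no B12, but macrophages appear to supply it. B12 represses MetE, leaving folate stuck in its methylated form and making this strain far more susceptible to sulfonamides.

Build the shortlist this way.

1. Test all twelve compounds against CDC1551 and a MetH-intact strain such as H37Rv. Check metH in both stocks, and include a complemented CDC1551 control if you have one.

2. Give each strain three media: your usual broth, broth with 1 µM cyanocobalamin, and broth with cyanocobalamin plus 1 mM L-methionine. Protect them from light. Using one compound, raise the B12 until the MIC stops moving, and adopt that level.

3. Run twofold dilutions from about 0.03 to 64 µg/mL with roughly 10,000 washed cells per well. Read with MTT after seven days at 37°C.

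4. Keep drug-free wells for each strain in each medium. B12 alone can starve CDC1551 of methionine, and an MIC means nothing if its control did not grow.

5. Divide each MIC without B12 by the MIC with it. Expect a large ratio only for CDC1551. A shift that survives methionine argues against simple starvation.

6. Rank compounds on their MICs with B12, keeping the strains separate. If your goal is tuberculosis in general, give priority to activity against H37Rv.

7. Choose macrophage doses that span both strains' supplemented MICs. Keep ordinary 10% fetal bovine serum as a B12 source, and count colonies from treated and untreated cells at 0 and 72 hours for both strains.

Tell your group leader that the ranking is provisional until those counts are in. The mechanism has been examined in few strain backgrounds and does not establish clinical benefit.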